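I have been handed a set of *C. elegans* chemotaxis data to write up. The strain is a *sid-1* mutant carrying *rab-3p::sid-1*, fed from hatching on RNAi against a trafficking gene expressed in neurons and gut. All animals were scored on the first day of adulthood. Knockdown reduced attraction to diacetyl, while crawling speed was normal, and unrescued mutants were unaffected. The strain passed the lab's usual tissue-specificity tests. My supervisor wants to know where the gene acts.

I first need to decide whether I can read this promoter as neuronal. I would hesitate in a lifespan experiment, because *rab-3* transgenes can begin expressing in the intestine at about adult day 5. An effect measured after that could come from neurons, gut or both, and I would want silencing checked in aged animals before choosing.

These worms, however, were scored on day 1. The entire exposure and the measurement ended about four days before that expression is known to appear. Whatever the promoter might do later cannot alter a behavior already recorded, and the lab's routine specificity tests cover the young stages that matter here. An aging series would add nothing to this conclusion.

I will analyze the data as usual. For each plate, I will subtract the number of worms at the control spot from the number at the odor and divide by the total. I will compare RNAi with empty vector across independent replicates, show the speed and unrescued controls alongside, and report that the results support a neuronal requirement for normal chemotaxis.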